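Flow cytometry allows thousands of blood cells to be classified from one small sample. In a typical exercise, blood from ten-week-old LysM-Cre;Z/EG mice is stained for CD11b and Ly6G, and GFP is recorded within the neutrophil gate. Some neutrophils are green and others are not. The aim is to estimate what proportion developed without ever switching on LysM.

Reporting the GFP-negative fraction would risk counting Cre-exposed neutrophils as never exposed. The randomly inserted Z/EG reporter usually responds well to early Cre, yet can stay unrecombined, with a methylated promoter, when Cre acts later in blood.

Vary the reporter as well as the driver:

1. Cross LysM-Cre to ROSA26-YFP and compare labelled fractions, gating against Cre-negative blood.
2. Verify that each reporter recombines efficiently with another Cre active at the same myeloid stage. An early Cre cannot establish this.
3. In germline-recombined mice aged ten weeks, divide fluorescent neutrophils by total neutrophils. The result should approach 100%.
4. Test sorted dark cells by genomic PCR. A recombined allele indicates an expression or detection failure, while an intact allele leaves Cre exposure unresolved.

Interpret negatives only when steps 2 and 3 succeed.

The same caution applies in the postnatal nose. CAG-CAT-EGFP with P0-Cre or Wnt1-Cre can label surrounding cells but miss olfactory receptor neurons, some of which P0-Cre with ROSA26-lacZ labels. Experience varies between laboratories, so test your own lines.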